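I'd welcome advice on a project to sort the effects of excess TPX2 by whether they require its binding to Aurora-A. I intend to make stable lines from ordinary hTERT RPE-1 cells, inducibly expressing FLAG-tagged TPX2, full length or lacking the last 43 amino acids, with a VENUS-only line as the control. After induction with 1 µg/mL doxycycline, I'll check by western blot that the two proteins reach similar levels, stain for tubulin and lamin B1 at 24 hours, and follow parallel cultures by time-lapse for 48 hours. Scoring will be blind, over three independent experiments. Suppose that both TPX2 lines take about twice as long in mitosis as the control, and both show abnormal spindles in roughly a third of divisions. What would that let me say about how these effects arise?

TPX2 binds and activates Aurora-A through its N terminus, using roughly the first 43 amino acids. The far C terminus has a different job, helping TPX2 interact with the kinesin Eg5. A protein lacking the last 43 residues therefore keeps its whole Aurora-A binding site, and both of your constructs should bind and activate the kinase.

That means the matching phenotypes would tell you nothing about whether Aurora-A binding is required. With similar protein levels, you could say that excess TPX2 roughly doubles the length of mitosis and disturbs about a third of spindles, and that neither effect needs the last 43 residues of the overexpressed protein. Both effects could still depend entirely on Aurora-A, or not at all.

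Before making the lines, change the deletion to remove residues 1–43. If “last” was just a slip, check the construct sequence to be sure. Then confirm by FLAG immunoprecipitation from mitotic cells that full-length TPX2 brings down Aurora-A and the truncated protein does not.

With that construct, your design can do the sorting you want. Effects that persist at matched expression do not require the excess TPX2 to bind Aurora-A, while those that weaken or disappear point to a role for the interaction. Your cells will still have endogenous TPX2 activating the kinase, so the conclusion would apply to binding by the extra protein, and would not show independence from Aurora-A activity altogether.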